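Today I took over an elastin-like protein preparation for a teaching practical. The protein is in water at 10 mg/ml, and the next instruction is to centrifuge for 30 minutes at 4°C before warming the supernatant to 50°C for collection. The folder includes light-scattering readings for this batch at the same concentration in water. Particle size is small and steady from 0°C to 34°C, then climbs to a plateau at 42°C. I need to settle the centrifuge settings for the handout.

Before copying the settings, I should ask whether any product will be aggregated during the cold spin. That becomes a concern with hydrophobic constructs whose aggregation starts near the centrifuge temperature. Their early aggregates sediment increasingly as the run continues, so cutting the time can save a useful amount of protein.

Here, nothing starts until about 34°C, some thirty degrees above the spin temperature. The readings were taken in the same solvent and at the same concentration, so they apply to my tubes. A little rotor warming will not close that gap. Shortening the run should make little difference to recovery and could leave more debris behind.

I will keep the 30-minute spin at 4°C and save the supernatant. I will then warm it to 50°C, which is beyond the end of its transition, centrifuge it warm, and redissolve the pellet in cold water. The customary gel will serve as the purity check, and the existing settings can go into the handout.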